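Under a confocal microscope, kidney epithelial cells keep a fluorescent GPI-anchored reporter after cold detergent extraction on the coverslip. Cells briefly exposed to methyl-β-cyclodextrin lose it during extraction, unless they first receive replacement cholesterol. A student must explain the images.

**Does the rescue reveal what was removed?** No. Cholesterol might restore membrane order by standing in for other lipids.

**Would assaying cholesterol settle it?** No. Mild treatment can release proteins and shrink phosphatidylcholine and sphingolipid shares while overall cholesterol seems untouched.

**What should the student do?** Reports conflict, so these particular cells need checking. Measure all three classes in membranes from detergent-free sister cultures for each condition. Normalize to protein and calculate each loss as 1 − treated/vehicle. If other lipids decline, claim only cyclodextrin sensitivity reversed by cholesterol loading.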